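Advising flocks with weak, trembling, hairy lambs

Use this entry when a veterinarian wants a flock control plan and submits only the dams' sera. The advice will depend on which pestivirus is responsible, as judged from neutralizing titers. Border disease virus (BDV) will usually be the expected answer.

1. Have an authorized laboratory test BDV, bovine viral diarrhea virus, classical swine fever virus (CSFV) genotypes 1 and 2, and ideally Italian ovine pestivirus together. Antibodies to this CSFV relative neutralize genotype 2 strongly but generally favor BDV over genotype 1, mimicking border disease.

2. Record likely exposure dates, because that pattern is established in pregnant ewes about six weeks after experimental infection, and these dams' infections are probably older.

3. When genotype 2 or the ovine virus clearly leads, CSFV itself remains possible, so involve the veterinary authority before advising the flock.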